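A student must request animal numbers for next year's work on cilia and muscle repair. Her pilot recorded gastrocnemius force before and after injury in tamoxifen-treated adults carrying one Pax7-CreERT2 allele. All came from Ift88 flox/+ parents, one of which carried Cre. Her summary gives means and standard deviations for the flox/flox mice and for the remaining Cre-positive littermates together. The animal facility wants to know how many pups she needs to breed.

**Question 1. Can she put that summary straight into a power calculation?**

No, she must first separate the genotypes. About two thirds of her comparison animals are expected to be flox/+. Removing one Ift88 allele from adult muscle stem cells can reduce ciliation and regeneration, so these mice narrow the gap between her groups. The gap is multiplied by (1 − ph), where p is their share of the controls and h is their deficit as a fraction of the knockout deficit. Because sample size depends on the inverse square of the gap, the error grows in her animal request.

**Question 2. How should she calculate the number of pups?**

She should normalize each mouse's force to its baseline, then recalculate the difference and SD using only Cre-positive +/+ and flox/flox animals. If the pilot has too few +/+ mice, she needs to add some. For 80% power at 5% significance, each group needs n ≈ 16(SD/difference)². Each required genotype occurs in one pup in eight, so she should breed about 8n.

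For practice, assume the true difference equals one SD. She would need 16 mice per group, or about 128 pups. With p = 2/3 and an assumed h of 0.5, the pooled difference would be two thirds as large. At the same SD, she would calculate 36 per group and request 288 pups.

**Question 3. How can she check the effect of losing one copy?**

Its size rests on little evidence, so she can keep heterozygotes as a third group and calculate h = (control − heterozygote)/(control − knockout). She should measure force at baseline and days 7 and 14. For ciliation, she should stain about 20 uninjured fibers from each of at least four mice per genotype for PAX7, FOP and detyrosinated tubulin. She then scores shafts as absent, under 1 µm or longer and compares percentages per mouse. FOP alone does not indicate a cilium. The groups stay separate even if a small sample shows no significant difference.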